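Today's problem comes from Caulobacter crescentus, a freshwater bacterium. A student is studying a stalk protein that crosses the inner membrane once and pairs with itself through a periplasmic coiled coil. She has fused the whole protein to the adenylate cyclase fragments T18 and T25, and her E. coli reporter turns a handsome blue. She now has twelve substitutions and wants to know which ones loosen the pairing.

You might tell her to mutate the plasmids she has. But all twelve could come back blue, real defects included. Perhaps the membrane crowds the fusions enough to saturate the reporter, or perhaps host proteins bridge them. Neither explanation is established.

So she should cut off the anchor and put the domain in the cytoplasm. Yes, the wrong compartment, on purpose! She deletes the tail and essentially the entire transmembrane helix, keeps everything periplasmic, and adds no signal peptide. Each tag goes on the N-terminus, and each substitution goes into both partners.

Once the wild-type domain is clearly bluer than empty vectors, she spots the mutants beside it, with full-length versions for comparison. If a domain turns pale and an immunoblot shows it is still there, she has a candidate, however blue its anchored version remains.

Support for this trick is narrow and qualitative, so she should check her calls by crosslinking the intact protein in cells. That is also her fallback if pairing depends on the membrane helix, or folding needs periplasmic disulfides or cofactors.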